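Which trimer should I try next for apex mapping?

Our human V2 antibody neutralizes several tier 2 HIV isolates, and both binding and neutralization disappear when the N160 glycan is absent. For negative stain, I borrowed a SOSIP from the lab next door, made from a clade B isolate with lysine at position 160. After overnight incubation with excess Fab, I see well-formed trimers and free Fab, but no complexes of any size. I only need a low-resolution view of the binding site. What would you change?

Switch to a trimer that carries the N160 glycan, preferably from an isolate your antibody neutralizes potently. The borrowed protein has lysine at that position, so it lacks a glycan you already know is essential. Empty trimers are the expected result.

A V2 Fab can also fail because its epitope is present but blocked by neighboring protomers in closed Env. The clues are Fab bound only to single protomers, mainly tier 1 neutralization, and greater potency without N156. In that setting, removing N156 can help by favoring an occluded-open trimer. Your construct is missing part of the epitope itself, and opening it would not supply that part.

Use a standard stabilized SOSIP with both N156 and N160 intact. Verify that the N160 glycosylation motif is complete, purify as usual, and confirm Fab binding by biolayer interferometry or a capture ELISA. Check the trimer alone on a grid, then repeat your incubation with excess Fab. Process without imposed symmetry at first, because many apex antibodies bind with just one Fab per trimer.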